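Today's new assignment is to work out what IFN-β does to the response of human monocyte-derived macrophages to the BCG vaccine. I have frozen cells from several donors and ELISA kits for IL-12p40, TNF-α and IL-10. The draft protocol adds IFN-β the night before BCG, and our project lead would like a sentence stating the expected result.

I can't just write that more IL-10 means less IL-12. In mouse macrophages with M. tuberculosis, IFN-β at infection lowers p40 and TNF-α, yet 8–12 h of pretreatment raises them alongside IL-10. That evidence is slim and may not transfer, so I'll write that the direction may depend on timing.

For each donor, I'll dose 12, 8, 4, 2 and 0 h before BCG, match the washes, harvest together and divide by BCG-only values. Claiming reversal requires suppression at 0 h in the same run. Removing receptor signaling would need its own test.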